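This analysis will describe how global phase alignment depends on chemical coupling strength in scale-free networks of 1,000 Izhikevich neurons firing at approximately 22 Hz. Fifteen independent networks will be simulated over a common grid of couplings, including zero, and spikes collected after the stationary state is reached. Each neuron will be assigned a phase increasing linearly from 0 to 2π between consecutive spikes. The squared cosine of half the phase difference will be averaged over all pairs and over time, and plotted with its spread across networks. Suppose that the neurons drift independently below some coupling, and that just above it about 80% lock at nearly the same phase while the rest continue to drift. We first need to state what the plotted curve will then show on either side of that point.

I'll start with what the score gives when there is no order. Since cos²(Δφ/2) equals (1 + cos Δφ)/2, independently drifting pairs average 0.5, while aligned pairs give 1.

Could the score itself create or hide a transition? Averaged over 1,000 neurons, it is almost exactly (1 + R²)/2, where R is the usual Kuramoto order parameter. It therefore rescales ordinary phase coherence smoothly and cannot manufacture a jump. It would miss opposing clusters, but the locked neurons here share one phase.

I also wonder whether the zero-coupling baseline carries over to coupled runs, where linear interpolation may not track each neuron's internal state. However, every phase is uniformly distributed over time by construction, so independent pairs still give 0.5. Drifters could linger near the cluster's phase, but pairs involving them would need an average cosine of nearly 0.3 to shift the score by 0.05, which would be substantial entrainment.

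I therefore expect a flat curve near 0.5 below the threshold, rising sharply to about 0.82 just above it. About 64% of pairs are both locked and score 1, while the other 36% score 0.5. If thresholds differ between networks, the averaged step will be rounded and the spread will peak there.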